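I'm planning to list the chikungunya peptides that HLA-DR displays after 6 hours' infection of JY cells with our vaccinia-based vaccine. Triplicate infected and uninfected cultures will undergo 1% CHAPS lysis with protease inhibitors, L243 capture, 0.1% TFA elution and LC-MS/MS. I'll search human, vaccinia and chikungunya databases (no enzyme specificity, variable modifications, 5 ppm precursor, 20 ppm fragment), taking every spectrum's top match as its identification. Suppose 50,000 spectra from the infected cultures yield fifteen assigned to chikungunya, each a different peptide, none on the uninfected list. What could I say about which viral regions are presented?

Accepting every top match gives a spectrum a sequence even when its true source is absent from the database, and the preparation supplies many such spectra. CHAPS and plastics can contribute non-peptide ions, while protease inhibitors can add ions or covalent adducts. L243 and its support retain some background material, and TFA releases that along with the ligands and can suppress ionisation. None of this creates chikungunya sequence, but it all adds spectra that can be misassigned. Without enzyme specificity, and with variable modifications, even 5 ppm leaves many candidates per spectrum.

Wrong matches should fall roughly in proportion to database size. Chikungunya encodes about 3,700 residues against roughly 11 million human residues, or about 0.03% of the search space. If half to four-fifths of the 50,000 assignments are wrong, which is plausible without filtering, roughly 8–13 would land on chikungunya by chance. Searching only the structural proteins would still give several. Fifteen is therefore on the scale of the expected noise.

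Absence from the uninfected list offers little protection, because random matches seldom recur and infection changes the spectra available to be mismatched. Fifteen different peptides seen once each also fit chance, whereas real HLA-DR ligands often recur across cultures as nested sets sharing a binding core.

No viral region could be called presented from this list. Many or all of the matches may be false, although that does not show that presentation is absent. The data should be searched again with decoys and filtered to about 1% peptide-level false discovery rate, with viral hits examined separately because a global threshold does not guarantee that rate in a tiny subset. Survivors should fit JY's HLA-DR binding motifs and be confirmed against synthetic peptides by fragmentation and retention time before any region is mapped.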